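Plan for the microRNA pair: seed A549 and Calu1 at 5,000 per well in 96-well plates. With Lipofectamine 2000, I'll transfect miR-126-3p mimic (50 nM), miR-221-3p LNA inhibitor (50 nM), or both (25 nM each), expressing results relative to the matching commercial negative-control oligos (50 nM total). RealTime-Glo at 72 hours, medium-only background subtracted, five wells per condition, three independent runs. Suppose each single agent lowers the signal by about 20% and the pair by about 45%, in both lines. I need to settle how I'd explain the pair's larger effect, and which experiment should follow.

RealTime-Glo reports the reduction of a substrate by living cells, so its signal reflects cell number multiplied by reducing activity per cell. A 45% fall could come from slower division, death or altered metabolism. Over roughly three doublings, a growth rate about 30% lower would suffice without any killing.

The control oligos could themselves depress growth. However, toxicity shared through the lipid and oligo load largely divides out, because each treatment has matching controls at 50 nM total. Creating the pair's advantage would require its control mixture to give roughly 45% more signal than the single controls, which is unlikely and would be obvious in the raw readings.

The more important question is what would happen without any cooperation. Two independent effects leaving 80% each would leave 64%, a 36% reduction. Halving the doses need not weaken them, since both reagents may be near their plateau at 25 nM. The observed 45% is only nine points beyond that, and single effects of 26% would account for it entirely. The pair therefore outperforms either agent at equal total dose, but synergy remains unestablished.

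The likeliest explanation is that restoring miR-126 and inhibiting miR-221 restrain growth or survival through complementary targets, with roughly independent effects. The next experiment should be a small dose matrix, including each agent at 25 nM topped up with control oligo, read by direct cell counts alongside EdU incorporation and annexin V staining. That will test for an effect beyond independence and distinguish arrest, death and metabolic dimming before particular pathways are pursued.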